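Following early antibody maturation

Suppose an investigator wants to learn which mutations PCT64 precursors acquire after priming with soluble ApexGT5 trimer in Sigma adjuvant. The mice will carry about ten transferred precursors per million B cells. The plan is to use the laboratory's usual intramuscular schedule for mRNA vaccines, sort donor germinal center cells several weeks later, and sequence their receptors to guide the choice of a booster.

A mutation analysis needs recruited cells, and this plan will supply very few. At this precursor frequency, the adjuvanted trimer primes poorly in muscle, whereas an equal intraperitoneal dose draws the precursors into lasting splenic germinal centers. A nearly empty sort would therefore say little about the maturation the protein can drive.

For each mouse, dilute 10 μg of trimer in 100 μL of PBS and mix 1:1 with adjuvant for at least 25 minutes. Deliver the 200 μL intraperitoneally, confirm epitope-specific IgG in serum, and sort the cells for sequencing from the spleen.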